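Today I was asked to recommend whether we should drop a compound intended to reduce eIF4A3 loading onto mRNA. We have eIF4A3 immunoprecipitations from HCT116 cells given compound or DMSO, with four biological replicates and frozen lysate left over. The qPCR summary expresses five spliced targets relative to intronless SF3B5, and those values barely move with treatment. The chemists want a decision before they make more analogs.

I cannot reject the compound on a flat ratio. Because eIF4A3 also associates with intronless RNAs, treatment might halve recovery of both target and SF3B5 and leave their quotient untouched.

The decision needs background measured separately for each amplicon. From every treated and DMSO lysate, I will take an input and run parallel IPs with equal amounts of anti-eIF4A3 and matched IgG. SF3B5 and a histone mRNA become test transcripts, with no-RT controls.

Using each condition's own input, I get percent recovery from 100 × (input volume / lysate volume per IP) × 2^(Cq_input − Cq_IP). I will tabulate specific and IgG recoveries, then compare their log ratios between treatments. If specific recovery drops while IgG holds steady, the compound deserves more work. The existing summary only describes preference for spliced RNA.

Reports are mixed, and SF3B5 can appear unbound in qualitative native IPs. I will check whether ours stays near IgG and is insensitive to confirmed eIF4A3 knockdown. If so, and target recoveries are unchanged by the compound, the disappointing reading stands.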